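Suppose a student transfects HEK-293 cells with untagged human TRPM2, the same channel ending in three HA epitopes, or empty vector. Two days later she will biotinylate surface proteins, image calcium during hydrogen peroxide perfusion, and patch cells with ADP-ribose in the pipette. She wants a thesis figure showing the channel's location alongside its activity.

**1. What will biotinylation show for the tagged channel?**

It will be at the surface and correctly sized, which does not establish that it works.

**2. What should she expect from the activity measurements?**

Untagged TRPM2 will respond well to both stimuli. The tagged channel will give small ADP-ribose currents, and its tag will nearly eliminate the peroxide response.

**3. How can she obtain a working tagged channel?**

Ending translation directly after the first HA largely restores function. She should insert that stop codon, then test both stimuli against untagged TRPM2 under identical conditions.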